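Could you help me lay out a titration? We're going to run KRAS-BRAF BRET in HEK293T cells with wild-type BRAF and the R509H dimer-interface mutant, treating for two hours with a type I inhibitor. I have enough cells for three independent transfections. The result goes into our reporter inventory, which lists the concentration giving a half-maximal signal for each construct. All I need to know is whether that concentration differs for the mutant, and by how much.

An ordinary paired titration will do this. R509H becomes tricky when someone takes a weaker response as proof that dimers are required, since the mutation also weakens type I inhibitor binding to the purified kinase domain. Your inventory records only how much compound each reporter needs, and that number is valid whatever produces the shift.

1. Put both constructs on each plate, using the same donor and acceptor DNA amounts.
2. Prepare about ten concentrations in threefold steps, keeping DMSO constant. Include vehicle and donor-only wells.
3. Treat for two hours at 37 °C, then read both emission channels.
4. Divide acceptor by donor emission, subtract the donor-only ratio, and express each value as a change from that construct's vehicle wells.
5. Fit four-parameter curves for each transfection. If a curve never levels off, report its EC50 as a lower bound.
6. Subtract wild-type log EC50 from mutant log EC50, average across transfections, and convert back to a fold change.

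Enter both EC50 values and the fold change, with its confidence interval, in the inventory.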